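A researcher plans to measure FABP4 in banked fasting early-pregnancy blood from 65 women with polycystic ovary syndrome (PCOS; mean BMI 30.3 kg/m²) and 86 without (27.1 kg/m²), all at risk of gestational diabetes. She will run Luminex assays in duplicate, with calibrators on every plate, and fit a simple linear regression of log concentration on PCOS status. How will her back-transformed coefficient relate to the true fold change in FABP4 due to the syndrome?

Exponentiating her coefficient gives the ratio of geometric mean FABP4 in the two groups. That equals the effect of PCOS only if the groups are otherwise comparable in what determines FABP4, and they differ by 3.2 kg/m² in BMI. This matters particularly here because FABP4 is released largely by adipocytes, and its circulating level rises with fat mass.

As a rough estimate, if FABP4 rises by 3 to 5% per BMI unit, the gap alone would make it about 10 to 17% higher in the PCOS group, even if the syndrome did nothing. That would be minor beside a threefold effect, but any independent PCOS effect is likely to be modest. An observed ratio of 1.20, for example, could shrink to roughly 1.03 to 1.09 at equal BMI. Selecting women who are all at risk of gestational diabetes has not removed the imbalance, and duplicates and calibrators cannot help, because the extra FABP4 really is in the blood.

One could argue that PCOS promotes weight gain, so that some of the BMI contribution belongs to its total effect. However, the unadjusted estimate would be right only if essentially the whole gap were caused by PCOS. That is unlikely, since adiposity also worsens the syndrome's features and makes diagnosis more likely.

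Her back-transformed coefficient will therefore probably overstate the fold change due to PCOS, by a factor of roughly 1.1 to 1.2 relative to the effect at equal BMI, and could suggest an elevation where there is no independent effect. She should add BMI as a continuous covariate, allowing for curvature if needed, and report both crude and adjusted ratios. I would expect the adjusted ratio to move appreciably towards 1, and would describe it as the PCOS association at a given BMI.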